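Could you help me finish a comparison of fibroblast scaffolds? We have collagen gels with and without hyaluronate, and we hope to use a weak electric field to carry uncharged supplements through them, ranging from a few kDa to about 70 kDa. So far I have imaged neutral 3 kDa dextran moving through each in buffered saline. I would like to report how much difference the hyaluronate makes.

Plan on a separate answer for each supplement size. Dilute gels can hinder large tracers, and adding an anionic polymer can make those same tracers the fastest. For 2% crosslinked gelatin, a rough expectation is half the mobility at 70 kDa as at 3 kDa, against one and a half times with polyacrylate. That shifts the comparison threefold. The evidence is narrow and not consistent across laboratories, so collagen needs its own test.

1. Most importantly, put 3, 10 and 70 kDa neutral dextrans through both scaffolds, using three or more channels each.
2. Replace saline with your fibroblast medium, since serum may reduce mobility.
3. Find each field by multiplying current by measured resistance and dividing by channel length.
4. Time the front over matching powered and unpowered intervals. Subtract the unpowered speed from the powered speed and divide by the field.
5. Plot these mobilities against size and give the scaffold ratio at each point.

If a curve slopes, describe the values as tracer transport, because they cannot all represent fluid velocity.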